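Helix predictors are meant to count how often a protein chain crosses a membrane. Programs with similar scores on broad benchmarks can differ greatly within one protein family, perhaps because a single weakness recurs in every relative. They therefore need testing on well-characterized members of that family.

Marble burying is meant to reveal drugs that reduce anxiety-like behaviour. Ordinary mice often bury about half the marbles, but mothers with their pups bury almost none, leaving no decrease to detect. In both cases, an expectation established in one population is applied to another that it never described.

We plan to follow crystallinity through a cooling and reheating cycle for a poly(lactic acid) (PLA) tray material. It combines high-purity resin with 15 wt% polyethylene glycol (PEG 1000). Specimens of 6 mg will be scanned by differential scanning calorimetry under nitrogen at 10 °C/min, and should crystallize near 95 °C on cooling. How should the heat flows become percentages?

The conversion requires a crystal form, and the familiar assignment, α′ below 100 °C, describes unplasticized PLA. That is our general benchmark, or our ordinary mouse. Carrying it over credits the blend with the pure polymer's habits. The analogies only prompt a check; diffraction shows that this blend cools into α. Because α′ takes less heat to melt, assuming it inflates crystallinity by about 30% of the true value.

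An exotherm just before melting cannot rescue that assumption, because up to ten percentage points of α′ grow during reheating without a distinct peak. Assign each step separately. Integrate from the melt, above the liquid heat capacity baseline, and divide by the actual PLA fraction to obtain H(T). For cooling, report the maximum of H/Δhα, called Xα, where Δhα = 45.7 + 0.74T − 0.0011T² J/g, with T in °C. For reheating, hold Xα fixed and add (H − XαΔhα)/(Δhα − 24.8) as α′. Above the exotherm, return to H/Δhα.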